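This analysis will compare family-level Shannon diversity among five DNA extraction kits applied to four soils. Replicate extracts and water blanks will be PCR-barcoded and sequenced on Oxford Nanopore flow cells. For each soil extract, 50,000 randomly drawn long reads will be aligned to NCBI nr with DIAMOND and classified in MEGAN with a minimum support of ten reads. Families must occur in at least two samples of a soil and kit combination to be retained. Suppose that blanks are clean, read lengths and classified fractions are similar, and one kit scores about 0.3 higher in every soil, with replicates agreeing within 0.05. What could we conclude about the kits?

A soil bacterium entering an extraction meets lysis buffer and, usually, violent bead beating within minutes. It could distort the profile by growing after wetting, but that would take hours in permissive conditions, and detergents or chaotropes give it no such opportunity. With comparable starting aliquots, each kit encounters essentially the same community.

What happens next depends on the cell. A thin-walled Gram-negative cell opens early, leaving its DNA exposed to shearing and adsorption on clay. A thick-walled actinobacterium opens later, and a spore may remain intact and leave with the pellet. Each kit therefore samples the community with its own weighting. This is part of the kit effect being measured, although it limits what a higher score means: Shannon diversity can rise through better recovery of resistant families or through poorer recovery of dominant ones.

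Once released, a DNA molecule must be amplified, classified and counted. Contamination or differing classifiability could imitate an extraction effect, but clean blanks, similar read lengths and similar classified fractions argue against both. The ten-read threshold is only 0.02% of the equal 50,000-read samples, and a family at that level contributes roughly 0.002 to the index using natural logarithms, or somewhat more if many reads are unclassified. Many dozens of borderline families would have to fall the same way in every soil to generate 0.3, which is implausible as threshold noise.

The result supports a real, reproducible kit effect: one kit yields higher family-level Shannon diversity in all four soils under this workflow. The gap is about six times the replicate spread and corresponds to roughly 35% more effective families if natural logarithms are used. Whether that kit is also closest to the true composition is a separate question, requiring a known whole-cell community spiked into soil.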